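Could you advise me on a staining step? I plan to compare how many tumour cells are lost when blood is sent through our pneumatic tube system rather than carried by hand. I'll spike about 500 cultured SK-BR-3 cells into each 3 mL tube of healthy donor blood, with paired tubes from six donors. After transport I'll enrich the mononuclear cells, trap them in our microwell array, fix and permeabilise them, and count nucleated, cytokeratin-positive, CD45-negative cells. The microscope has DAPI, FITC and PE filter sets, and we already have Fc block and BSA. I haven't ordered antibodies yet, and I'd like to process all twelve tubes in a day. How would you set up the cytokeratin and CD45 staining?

You have three filter sets, three things to see and twelve tubes to finish in a day. SK-BR-3 cells are rich in the simple epithelial keratins, and mononuclear cells carry plenty of CD45, so neither target should need amplification. That points towards two directly conjugated antibodies applied together, with DAPI for the nuclei.

Imagine that this gave you the wrong loss figure despite careful work. The likeliest explanation would be that transport changed how cells stained, so that tumour cells were present but went uncounted. Keratin filaments are largely insoluble, however, and should remain in a cell with a damaged membrane. A cell broken badly enough to lose its nucleus or cytoskeleton is reasonably counted as lost.

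Could transport instead create false tumour cells? Activated granulocytes can enter the mononuclear layer, stain weakly for CD45 and bind antibodies nonspecifically. But you have Fc block and BSA, and your targets are large, brightly stained cells. Putting CD45 on the brighter dye, PE, helps expose such impostors, and a few stray events would matter little against a spike of 500.

The opposite error would arise if strong FITC fluorescence leaked into the PE channel and made tumour cells look CD45-positive. Sensible exposures usually control that, and it should affect both arms alike. Unconjugated primaries with secondaries would add brightness you are unlikely to need, along with extra washes that could lift cells out of their wells.

I would therefore order a FITC-conjugated pan-cytokeratin covering keratins 8, 18 and 19, and a PE-conjugated CD45 sold as suitable for fixed cells. Fix with formaldehyde, permeabilise with about 0.1% Triton X-100, apply Fc block in BSA, and incubate with both antibodies and DAPI for about an hour in the dark before washing gently. Beforehand, run one spiked and one unspiked sample through the procedure to set exposures and counting thresholds. On the day, stain each donor's pair side by side from the same mixture. I am confident that this ordinary setup will serve your comparison.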